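To find out whether cells have skipped part of a gene's message, array analysts subtract the whole gene's change from that part's change. One popular pairing of algorithms overstates the whole-gene change, probably by favouring bright probes. Perfectly ordinary parts of rising genes then look as though they were left out.

To measure DNA repair, yeast researchers count colonies from a broken plasmid and divide by those from an unbroken one. Controls containing chromosome-end repeats can give few or no colonies in one helicase mutant, probably because they are hard to establish or maintain. Apparent repair is inflated, or becomes incalculable.

The mechanisms are unrelated, but each benchmark varies with the very thing being studied.

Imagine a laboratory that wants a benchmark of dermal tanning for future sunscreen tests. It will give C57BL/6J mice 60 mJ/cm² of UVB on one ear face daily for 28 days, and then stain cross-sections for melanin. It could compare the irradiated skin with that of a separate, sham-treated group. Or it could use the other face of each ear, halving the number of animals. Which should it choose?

The economical option puts the benchmark within reach of the experiment, where any disturbance to it will be booked as an effect. The shaded face has the job of the whole-gene estimate or the unbroken plasmid, and it proves no steadier. Its dermal melanin falls below normal, while the total over both faces stays near normal. The evidence comes from one laboratory, and nobody has shown that pigment actually crosses the ear. Still, comparing faces would exaggerate the tanning that sunscreens are later asked to prevent.

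A different algorithm or plasmid rescues the other assays, but this one needs the extra mice. The laboratory should stain sham and irradiated ears together, measure dermal melanin area per millimetre of ear, and compare each face and their sum with the sham values. It should describe a net dermal gain only if that sum goes up.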